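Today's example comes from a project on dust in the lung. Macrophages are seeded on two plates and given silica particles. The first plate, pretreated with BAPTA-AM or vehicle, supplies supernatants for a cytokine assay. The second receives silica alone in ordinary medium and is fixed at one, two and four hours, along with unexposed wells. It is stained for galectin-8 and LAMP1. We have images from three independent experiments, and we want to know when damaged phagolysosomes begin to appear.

A galectin-8 spot records the recruitment of a protein, and that recruitment can depend on Ca²⁺ leaking locally from the injured compartment. In human macrophages, BAPTA-AM can all but erase galectin-8 from phagosomes that are still damaged. The mechanism is unknown, and we cannot assume that it applies to every kind of injury. Still, whenever we compare conditions that perturb Ca²⁺, we measure damage with galectin-3, whose recruitment survives chelation, and score galectin-8 separately as a response.

So look at where the chelator went in our example. It went on the cytokine plate. The cells we imaged never received it, and they all sat in the same ordinary medium. Nothing was added to buffer their Ca²⁺ signals, so we can count galectin-8 as usual. It suits our question well, because it picks up early lesions that galectin-3 can miss.

First, outline the cells and segment the LAMP1 compartments. Second, segment the galectin-8 channel, using one threshold for all the wells of an experiment and checking that the images are not saturated. Third, count the galectin-8-positive compartments in each cell, keeping the cells that have none. If compartment numbers change as the cells take up particles, use the positive fraction instead.

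Fourth, for each time and experiment, subtract the mean of the unexposed cells from the mean of the silica-treated cells. That gives you the labelling attributable to silica. Fifth, plot those differences against time, with one curve per experiment. Remember that you have three replicates, however many cells you photographed.

Finally, find the earliest time at which the signal is consistently above background. Detectable damage began by then, and if that is your first time point, you will need earlier samples to narrow down the onset. The galectin-8 stain you already have is the right one for the job.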